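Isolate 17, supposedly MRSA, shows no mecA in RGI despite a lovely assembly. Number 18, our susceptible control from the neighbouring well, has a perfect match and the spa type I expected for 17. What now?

You almost certainly have a swap between 17 and 18. Loss of SCCmec could explain a negative 17, but it wouldn't give your control both mecA and 17's expected spa type. Hold both results until you know where the exchange happened.

Start with the data you have. Check whether the assembly labelled 17 has the control's spa type and MLST, or compare SNPs if you have an earlier genome. A match makes it a reciprocal swap. Also map both read sets to mecA. In a clean swap, 18 will have it at roughly chromosomal depth and 17 will have essentially none. Low mecA depth, mixed alleles or an assembly well above 2.9 Mb in 18 would suggest cross-contamination instead.

Next, compare the sample sheet, index assignments, plate map and any file renaming. If you find a documented clerical error, correct it and rerun the analysis, with no need to resequence.

If the records look right, streak both isolates from the original stocks and set up 30 µg cefoxitin discs, where a zone under 22 mm indicates MRSA. Run a mecA PCR, with nuc as an amplification control, on fresh colonies and the leftover DNA extracts. If stocks and extracts are both correct, the swap happened at plating out the DNA or later, so remake the libraries. If only the extracts are reversed, re-extract and resequence. If the stocks are reversed too, go back to the earliest culture of 17 and a fresh vial of the control. Any mixed culture needs purifying from single colonies first.

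Should the genome labelled 17 match neither strain, suspect a wider plate error. It's worth checking the other wells against their expected types anyway, because a reversed strip or shifted row can go unnoticed among isolates that are all MRSA. Next time, place a blank and a different species asymmetrically on the plate so that orientation errors show immediately.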